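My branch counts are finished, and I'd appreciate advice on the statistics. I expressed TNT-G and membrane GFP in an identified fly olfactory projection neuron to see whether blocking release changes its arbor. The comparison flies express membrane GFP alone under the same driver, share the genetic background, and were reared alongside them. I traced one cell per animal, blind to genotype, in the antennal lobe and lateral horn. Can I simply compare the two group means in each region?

Your comparison flies express only GFP, so yes, you can. Baselines become doubtful in these experiments when the sole control is the inactivated toxin IMPTNT-V, which can slightly change branching and may retain activity. Subtracting that control can remove part of a real effect. Your control has no toxin construct, so it already supplies the baseline you need.

For each region, subtract the GFP-only mean from the TNT-G mean and report a 95% confidence interval, treating each fly as one observation. A Welch interval is reasonable unless the counts are very low or strongly skewed. Keep the antennal lobe dendrites apart from the lateral horn terminals, because they may change in opposite directions. Confirm that labeling is similarly bright in both groups.

Read each difference as the total effect of expressing TNT-G. A narrow interval around zero supports little or no change. Should you later want to claim that lost neural activity explains a difference, test Kir2.1 as well, since the toxin might affect growth through vesicle trafficking.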